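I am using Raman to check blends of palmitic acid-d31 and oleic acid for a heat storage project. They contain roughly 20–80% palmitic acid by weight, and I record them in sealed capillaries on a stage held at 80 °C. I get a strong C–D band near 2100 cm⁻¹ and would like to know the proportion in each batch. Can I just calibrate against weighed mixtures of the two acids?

Run your weighed mixtures at the same 80 °C, fully melted and well mixed, and your plan will work.

These standards cause trouble when they are dried at room temperature and used to represent the ordered droplets of palmitate-fed cells. They can mix unevenly and fail to give the cellular band shape, which is why phospholipid standards are used for that purpose. Your stage is well above the melting point of palmitic acid, about 63 °C. Both standards and unknowns are therefore uniform liquids made of the same components.

Make five or six blends bracketing your range, and let each equilibrate in the same kind of capillary. Subtract local baselines, then divide the C–D area at 2000–2300 cm⁻¹ by the C=C area near 1655 cm⁻¹. Fit a straight line to that quotient against the palmitic/oleic mass ratio. Read each batch's ratio r from the line, and its palmitic percentage is 100r/(1 + r).

Check a separately weighed blend as an unknown, and keep heating times short, since oleic acid oxidizes.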